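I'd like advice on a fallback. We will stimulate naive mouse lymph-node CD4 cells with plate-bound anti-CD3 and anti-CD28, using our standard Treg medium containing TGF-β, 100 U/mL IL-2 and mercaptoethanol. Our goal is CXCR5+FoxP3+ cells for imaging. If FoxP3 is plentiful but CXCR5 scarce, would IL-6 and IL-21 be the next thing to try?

You would be correcting a lopsided outcome by pulling from the opposite side. When two required traits respond oppositely to your supplements, that tends to swap one incomplete cell for another, so first ask what tilted the culture.

Your added IL-2 favours ordinary Tregs and suppresses CXCR5. IL-6 and IL-21 would bring up CXCR5 at the expense of induced FoxP3, leaving you short of double-positives again.

Drop the IL-2 instead, without neutralising what the cells secrete. TGF-β then induces both markers. Give fresh naive cells about 5 ng/mL at seeding, since a day's delay loses nearly all the CXCR5, together with anti-IFN-γ and anti-IL-4 at 10 µg/mL each. Leave them for 3.5 days and expect around 40% double-positives. To use Tregs you have already induced, replate them with only TGF-β and those two antibodies.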